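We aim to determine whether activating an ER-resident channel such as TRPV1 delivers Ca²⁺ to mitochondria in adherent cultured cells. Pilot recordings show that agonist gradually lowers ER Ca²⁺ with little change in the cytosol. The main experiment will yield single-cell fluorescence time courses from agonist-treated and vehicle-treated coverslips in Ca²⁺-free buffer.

The primary readout will be mito-R-GECO1 fluorescence. Because reuptake offsets slow release, matrix Ca²⁺ may stay too close to rest for the lower-affinity 4mtD3cpv to resolve a change. We accept losing its ratio to gain sensitivity.

For each cell we will calculate (F − F₀)/F₀ after background subtraction, with F₀ measured before addition. We will report amplitude and the fraction responding over the first several minutes, relative to time-matched vehicle. Preincubated samples will be excluded because the effect can reverse within 30 minutes. Dose will be set against ER release, allowing up to 10 µM for resiniferatoxin, whose potency here is poorly defined.

A negative finding will require confirmed ER release and a response to terminal 1 µM ionomycin. Neither a successful ATP control nor a flat cytosolic trace will establish that transfer is absent.

Support for this approach is limited, so a positive finding will require stable matrix pH and suppression by antagonist or knockdown. The antagonist will also be tested alone, since it can lower the signal.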